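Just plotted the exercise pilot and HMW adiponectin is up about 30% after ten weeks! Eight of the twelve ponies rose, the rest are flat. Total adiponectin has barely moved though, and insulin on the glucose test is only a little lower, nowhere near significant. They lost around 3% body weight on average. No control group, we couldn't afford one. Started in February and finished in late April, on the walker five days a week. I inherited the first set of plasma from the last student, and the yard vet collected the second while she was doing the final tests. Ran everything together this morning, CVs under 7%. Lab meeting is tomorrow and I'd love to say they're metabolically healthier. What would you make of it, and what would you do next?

It's encouraging, but I wouldn't say healthier yet. Tomorrow I'd show each pony's paired values and say, "HMW adiponectin rose about 30% in an uncontrolled pilot, with modest weight loss and no clear change in total adiponectin or insulin response. I'm checking whether sample timing explains it."

My first concern is whether the two collections are comparable, which good CVs can't tell you. An in-feed glucose test can raise HMW adiponectin by 30% or more within two hours, though not in every pony, while total barely moves. If the vet drew yours after the glucose and the student's were resting, that could explain your whole result. Ask both today about timing, feeding, tube type, delay before spinning and previous thaws. If those differ, look for matching aliquots, ideally the pre-glucose insulin samples from both tests, and rerun them together. Failing that, resample promptly at rest, and bleed four to six ponies under both sets of conditions to see whether you reproduce the rise. Responses vary too much for a correction factor, so without matched samples you can't separate exercise from timing.

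Next comes season. February to late April changes grass, daylight and temperature, and without controls you can't separate those from exercise. Get the turnout and feeding records, and see whether the four flat ponies were managed differently.

If both sets were drawn before glucose and handled alike, a real shift towards HMW is plausible, through exercise, weight loss or both. Plot each pony's change in HMW-to-total ratio against its changes in weight and insulin, and give confidence intervals for the average changes. Oral glucose responses are noisy, so twelve ponies could easily miss a modest improvement.

For the next study, I'd run a crossover with the same ponies, which gives you controls without more animals. Randomise six to the walker and six to rest for ten weeks, then swap after about eight weeks off. Keep forage constant, weigh weekly and make insulin response the primary outcome. At each stage, take adiponectin on two mornings before any feed or glucose, about 48 hours after the last exercise. If that's unaffordable, resample after six to eight weeks of rest, since a fall towards baseline would lend some support to an exercise effect.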